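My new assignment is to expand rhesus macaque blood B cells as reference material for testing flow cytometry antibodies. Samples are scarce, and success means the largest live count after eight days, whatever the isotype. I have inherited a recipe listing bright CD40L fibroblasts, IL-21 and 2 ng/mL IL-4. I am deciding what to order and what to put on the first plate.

I see no job here for IL-4, since I do not need IgE. In human cultures with these signals, even 1 ng/mL can reduce viability and yield, and bright feeders worsen the loss. My default will therefore be 10 ng/mL IL-21 alone, keeping the bright line. Macaque cells may differ, so I will compare live counts with and without IL-4 on bright and dim feeders, using replicates from several animals. Should IgE become necessary, I would start with abundant dim feeders and a small IL-4 dose at seeding.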